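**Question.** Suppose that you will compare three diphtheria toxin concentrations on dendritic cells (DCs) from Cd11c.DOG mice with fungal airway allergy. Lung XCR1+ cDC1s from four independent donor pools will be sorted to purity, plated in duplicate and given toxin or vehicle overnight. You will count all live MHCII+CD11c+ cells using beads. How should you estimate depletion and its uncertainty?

**Model answer.** Any estimate depends on whether this broad gate tracks the targeted cells. An inclusive count conceals deaths when it also contains cells that persist or multiply. In the inflamed lungs of repeatedly dosed mice, CD64+ inflammatory DCs can increase until the total shows no loss, and only resolved subsets reveal the depletion.

Such concealment requires a second population. These wells contain purified cDC1s, with no inflammatory DCs and no blood supply to deliver other cells. The broad gate therefore counts a single subset and can be used as planned.

Average the duplicates, then calculate 1 − (toxin count / vehicle count) for each pool at each concentration. Report the mean and its confidence interval with n = 4, reading the fall in MHCII+CD11c+ cells directly as cDC1 depletion.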